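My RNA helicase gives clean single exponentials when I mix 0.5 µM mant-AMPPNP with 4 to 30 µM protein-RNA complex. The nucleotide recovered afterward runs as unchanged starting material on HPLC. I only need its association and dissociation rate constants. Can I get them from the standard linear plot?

Plot kobs against the final complex concentration and fit kobs = kon[E] + koff. If the plot is straight, the slope gives kon and the intercept gives koff. Confirm the latter by chasing with excess unlabeled nucleotide, since intercepts are often poorly determined.

Experiments like this can mislead when the analog is hydrolyzed and its diphosphate dissociates, because the lost fluorescence can hide a conformational rise. Your nucleotide comes out intact, so no such loss occurs. There is no need to measure mantADP affinity or change labels, and the standard analysis applies.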